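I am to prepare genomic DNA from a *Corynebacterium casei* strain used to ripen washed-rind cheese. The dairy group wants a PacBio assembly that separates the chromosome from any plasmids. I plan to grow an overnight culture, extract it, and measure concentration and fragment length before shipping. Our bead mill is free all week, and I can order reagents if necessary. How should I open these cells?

The mill is tempting, but physical lysis can leave fragments under roughly 10 kb, and I need length. An ordinary detergent soak might release very little.

There is a recipe for a relative. In *C. glutamicum* BRC-JBEI 1.1.2, grown to saturation in LB, Zymolyase with three detergents and DTT gives DNA that supports a single-scaffold PacBio assembly. That bacterium lacks the yeast glucan for which the enzyme is sold, so the absence of glucan is no reason for me to dismiss it. Success in *C. casei* is unproven, which makes my first preparation a pilot.

1. I will pellet 25 ml of saturated culture, using LB if the strain grows well in it.
2. I will resuspend the cells in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T.
3. I will hold the tube at 50°C for 30 minutes, then at 37°C for 3 hours, mixing now and then and watching for the liquid to thicken.
4. I will extract with phenol:chloroform:isoamyl alcohol in the fume hood, precipitate with isopropanol and let the washed pellet dissolve without vortexing.
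5. I will measure yield by fluorometry and length on a low-percentage gel, taking about 20 kb as a loose benchmark.

What matters most is keeping the recipe whole. Commercial Zymolyase also carries a protease that may assist lysis, so I can't assume that a purified glucanase would do. I needn't add lysozyme, proteinase K or beads.

I will order the 100T preparation today, and ship the pilot DNA if it meets the facility's requirements for mass and length.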